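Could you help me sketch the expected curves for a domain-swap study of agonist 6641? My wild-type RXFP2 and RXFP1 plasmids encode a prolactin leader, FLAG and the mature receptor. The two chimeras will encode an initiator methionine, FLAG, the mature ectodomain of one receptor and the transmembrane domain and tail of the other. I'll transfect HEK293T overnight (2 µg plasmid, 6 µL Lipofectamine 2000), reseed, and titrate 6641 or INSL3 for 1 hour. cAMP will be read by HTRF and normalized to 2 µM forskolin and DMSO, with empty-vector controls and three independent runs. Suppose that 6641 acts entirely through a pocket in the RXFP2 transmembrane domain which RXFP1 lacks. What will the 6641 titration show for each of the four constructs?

The pocket alone predicts that activity will follow the RXFP2 transmembrane domain, but the chimeras must reach the surface first. As described, they lack a signal peptide. Your wild types have the prolactin leader, whereas methionine followed by FLAG and a mature ectodomain provides nothing to direct that large domain into the ER. It needs translocation, disulfide formation and glycosylation, so most of each chimera will probably misfold and be degraded or retained.

Normalizing to forskolin won't correct this, because forskolin bypasses the receptor. The giveaway would be that the RXFP2-ectodomain chimera also fails to respond to INSL3. Add the prolactin leader to both chimeras and confirm surface FLAG on unpermeabilized cells. The RXFP1-ectodomain/RXFP2-transmembrane chimera should then respond to 6641, while its reciprocal should not.

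With the present constructs, expect a sigmoidal cAMP rise only for wild-type RXFP2. Wild-type RXFP1 and the RXFP2-ectodomain/RXFP1-transmembrane chimera will be flat, and the RXFP1-ectodomain/RXFP2-transmembrane chimera will most likely be flat or nearly so too, despite containing the pocket.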